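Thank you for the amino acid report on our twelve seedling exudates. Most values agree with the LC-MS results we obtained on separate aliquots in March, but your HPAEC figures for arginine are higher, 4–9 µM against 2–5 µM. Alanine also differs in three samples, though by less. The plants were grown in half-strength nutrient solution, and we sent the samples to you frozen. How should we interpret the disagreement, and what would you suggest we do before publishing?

I would treat our arginine figures as probable overestimates and provisionally use your LC-MS values. Arginine is barely retained in HPAEC and elutes near other compounds that the electrochemical detector also sees, whereas LC-MS distinguishes them by mass. The agreement for most other amino acids argues against a general dilution or calibration error.

The likeliest cause is a coeluting substance, either from the exudates and nutrient solution or leached from vials, caps or filters. Unwashed glass vials can add a peak at arginine's position that grows over days, even when chilled, enough to matter at a few µM. We will check which vials we used and how long your samples waited in them. A roughly constant excess across the twelve pairs would suggest consumables or medium, while an irregular one would suggest something from the plants, unless it tracks time in the vial. A proportional difference would point instead to the arginine standards or to LC-MS ion suppression by nutrient salts, which is plausible unless isotopically labeled arginine was the internal standard. A real change between aliquots is less likely if both stayed frozen, but please tell us about any thawing or differences in filtration.

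The alanine differences may be ordinary analytical variation. If they exceed the replicate scatter, typically 10 to 20% between methods at these levels, we should inspect those three chromatograms for overlap with sugars, which elute in the same region.

Before publishing, I suggest splitting freshly thawed aliquots of three or four samples, including the worst disagreements and one alanine outlier, and running both methods in the same week with a shared standard. Please include plant-free nutrient solution taken through your collection procedure. We would use polypropylene vials and add water blanks in both these and the original vial type, fresh and stored as long as your samples were. The LC-MS run should include labeled arginine and alanine, or standard additions. A peak in our blanks would locate the background, although clean blanks or good spike recovery would not exclude an interferent from the plants.

If the LC-MS values hold, publish those for arginine and state why in the methods, without averaging the two sets. If the question remains open, derivatization followed by fluorescence HPLC would provide an independent check.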